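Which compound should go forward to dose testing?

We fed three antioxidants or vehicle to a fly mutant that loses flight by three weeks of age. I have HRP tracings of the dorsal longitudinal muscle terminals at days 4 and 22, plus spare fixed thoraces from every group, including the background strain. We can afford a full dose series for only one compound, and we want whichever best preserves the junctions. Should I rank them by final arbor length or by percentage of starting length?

Neither ranking will tell you which compound protects synapses. In poorly flying mutants, terminals commonly lengthen or stay the same size as their synapses decay, and HRP stains the membrane regardless. Your longest arbors could belong to your worst group, and a useful compound might even leave them shorter than vehicle does.

Use the spare thoraces this way:

1. Label HRP, Synapsin and dPak together, and collect equally deep stacks at one site on the same fiber.
2. Mark boutons with the Synapsin and dPak channels switched off, or you will overlook the empty ones.
3. Set cutoffs on young background flies, then work out 100 × positive boutons / total boutons separately for each protein.
4. Confirm that vehicle-fed mutants lose more labeling with age than the background does.
5. Test treatment-by-age interactions to find the compound that most reduces that loss.

Advance that compound, ideally after checking flight, because retained staining does not guarantee working synapses. The evidence for this pattern is modest and comes from genetic perturbations, so let your vehicle groups show whether it holds in your line.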